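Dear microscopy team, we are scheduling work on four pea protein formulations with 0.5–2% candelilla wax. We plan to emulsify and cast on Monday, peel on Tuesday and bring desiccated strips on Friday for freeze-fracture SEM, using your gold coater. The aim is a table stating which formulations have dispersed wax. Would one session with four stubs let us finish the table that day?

Charging is what most users fear will eat up their session, but the gold coat should control it.

What affects your timetable more is that the table makes a claim about ingredients from images of texture. Regions of quite different composition can share a texture and so appear to be one. With your materials and a day's drying, fracture images can show embedded globules and no strata although wax has partly moved to the top and underside, probably because those zones break much like their neighbours. You could enter "dispersed" four times and be wrong, and the best check would mean casting again.

The schedule therefore has to change on Monday. Colour the wax with Sudan III before you emulsify, and cast a fifth film without lipid. Mark the air sides when peeling. Reserve Thursday for cross-sections on our differential interference contrast microscope at about 200×, where we will compare both edges with the lipid-free film for bands of dye.

For SEM, allow three stubs per film, for the fracture, air side and underside, making fifteen. Each face needs several fields at 1000–2500×, so book a second session, and fill in the table once the stained sections and both surfaces have been read together.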